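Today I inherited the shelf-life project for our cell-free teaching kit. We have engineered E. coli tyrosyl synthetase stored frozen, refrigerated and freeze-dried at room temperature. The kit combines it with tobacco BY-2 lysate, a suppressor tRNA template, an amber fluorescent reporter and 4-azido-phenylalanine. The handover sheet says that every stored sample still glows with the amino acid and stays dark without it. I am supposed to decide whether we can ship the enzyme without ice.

Most people would start by repeating that on/off test and approving whichever samples pass. I need to ask what a completely spoiled sample would look like, though. In BY-2, this azide and tRNA can produce reporter without added synthetase, probably because tobacco enzymes do the charging. That signal also vanishes without the amino acid. A ruined vial could pass indefinitely.

So the baseline I need is the whole kit with only the enzyme missing.

First, I will make one mix with 5 mM analogue and 50 nM PCR-generated tRNA template. Portions will receive 2 µM stored enzyme, freshly purified enzyme or matching buffer. I will avoid using lysate that is still expressing synthetase as my fresh standard, because it can severely depress reporter yield.

Second, I will include analogue-free partners, a template-free blank and a reporter with no amber codon, replicating everything.

Third, I will subtract the blank and calculate (C − H)/R, where C is the complete reaction, H is the buffer-only version and R is the amber-free reference. A vial counts as working only if C repeatedly beats H. I must not label this number "percent activity remaining", since it is a yield gain from routes sharing tRNA and ribosomes.

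Fourth, I will titrate stored and fresh enzyme down to zero and compare the curves. A flat curve would not establish that we have enzyme to spare. If C and H both lie near R, I will cut the analogue or tRNA and try again.

Fifth, I will cross-check with O-propargyl-tyrosine if our variant accepts it, again omitting enzyme and analogue separately. Click labeling can confirm incorporation, but cannot vouch for the vial.

Nobody has identified the proposed host enzyme, and the support is only a little fluorescence data. I will measure H for each lysate lot before making any shipping recommendation.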